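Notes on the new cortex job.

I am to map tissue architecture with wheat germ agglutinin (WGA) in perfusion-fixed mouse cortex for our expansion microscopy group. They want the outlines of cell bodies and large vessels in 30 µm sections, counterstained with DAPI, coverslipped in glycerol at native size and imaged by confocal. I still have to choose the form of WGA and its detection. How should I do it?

I hesitate because a label held only by binding can be lost when its surroundings are digested and rinsed away. In expansion work, WGA can fade far more than antibodies do, however bright it starts, probably because it has too few lysines to anchor well. Reports conflict, so for a gel I would check retention and use biotinylated WGA, acrylamide-modified streptavidin before polymerization, and a biotin-coupled dye afterwards.

But that loss needs the tissue to be broken down, leaving the label dependent on a gel. These sections go intact under a coverslip, and WGA can stay on the sugars it binds. I will order ordinary fluorescent WGA, stain, wash, add DAPI and mount, then set the exposure directly on those slides.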